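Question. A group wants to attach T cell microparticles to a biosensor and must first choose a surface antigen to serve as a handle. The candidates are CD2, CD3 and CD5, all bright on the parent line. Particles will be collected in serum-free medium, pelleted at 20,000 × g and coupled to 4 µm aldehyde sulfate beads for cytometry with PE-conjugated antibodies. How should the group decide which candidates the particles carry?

Model answer. Contamination with serum vesicles is the obvious concern, but the collection medium contains no serum.

The harder problem is that a molecule's presence will be inferred from how much probe a material retains. Probes can cling to surfaces that lack their target, each to its own degree. A control that substitutes another probe, or leaves out the material, therefore need not reveal how much of the signal is mere adhesion.

Here there are three probes and two surfaces, particle and latex. Judged against isotypes, a sticky antibody could make an absent antigen look present, and the sensor would be designed around a handle that isn't there. Bright parent cells don't establish what the particles inherit.

Antibodies can stain antigen-free microparticles above both isotype and particle-free controls, so each must be tried on particles from cells confirmed to lack its antigen, such as suitable B cell and monocyte lines. Prepare these exactly like the T cell particles, and stain equal amounts with the same filtered, titrated antibody at the same concentration.

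Also test each antibody on blocked beads without particles, since laboratories differ on whether blocking prevents binding to latex. If that background persists, try staining and washing before coupling, treating the negative particles likewise. Subtract their fluorescence from that of the T cell particles, and shortlist an antigen only if the difference consistently exceeds the variation among negative preparations.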